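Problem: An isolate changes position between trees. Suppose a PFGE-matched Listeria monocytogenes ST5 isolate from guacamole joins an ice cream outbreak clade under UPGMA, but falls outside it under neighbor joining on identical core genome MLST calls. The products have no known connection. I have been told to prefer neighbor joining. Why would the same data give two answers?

UPGMA assumes equal evolutionary rates, and neighbor joining does not. One possible explanation is that recent ancestry leaves so few distinguishing alleles that uneven rates or missing calls tip the placement. Whatever the cause, an unlinked ST5 isolate can be nearer to outbreak members than some are to each other, misleading cutoffs, UPGMA and minimum spanning trees.

Read the clade from neighbor joining on assembly-based or summary calls, ignoring missing loci pairwise. Confirm with a whole-genome MLST or SNP phylogeny. If that also separates the guacamole isolate and traceback finds no connection, leave it out.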